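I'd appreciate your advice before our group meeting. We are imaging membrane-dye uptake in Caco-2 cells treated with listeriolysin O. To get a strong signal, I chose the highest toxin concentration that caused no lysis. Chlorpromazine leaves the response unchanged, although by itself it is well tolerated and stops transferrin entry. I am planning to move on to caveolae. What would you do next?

Most people pick the strongest sublytic dose, but that limit may shift once an inhibitor is added. Joint injury could be masking a block. This is only a possibility for your toxin, so test it before pursuing caveolae.

Make several twofold toxin dilutions, each with and without chlorpromazine, alongside vehicle and drug-only wells. Record the proportion of propidium iodide-positive cells during uptake everywhere, including your original condition. Reassess inhibition where uptake still rises, staining stays below roughly 5%, and chlorpromazine contributes no damage. If that window is missing, choose another inhibitor.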